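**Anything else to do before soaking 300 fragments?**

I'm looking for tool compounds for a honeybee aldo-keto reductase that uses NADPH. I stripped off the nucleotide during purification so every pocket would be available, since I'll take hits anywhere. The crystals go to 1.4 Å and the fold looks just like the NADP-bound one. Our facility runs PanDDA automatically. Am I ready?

I'd put the nucleotide back and grow new crystals. Stripping it can leave its binding loops floppy, and PanDDA flags their crystal-to-crystal variation, potentially drowning out real binders. Your resolution and fold won't warn you. Unless you specifically want the cofactor pocket, add enough NADP before setting drops that its free concentration exceeds 19 times Kd, giving over 95% occupancy. Keep substrates out so their site stays available. There isn't much systematic evidence here, so test roughly 40 solvent-only crystals first. Repeated events on the same loops mean the background still varies.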